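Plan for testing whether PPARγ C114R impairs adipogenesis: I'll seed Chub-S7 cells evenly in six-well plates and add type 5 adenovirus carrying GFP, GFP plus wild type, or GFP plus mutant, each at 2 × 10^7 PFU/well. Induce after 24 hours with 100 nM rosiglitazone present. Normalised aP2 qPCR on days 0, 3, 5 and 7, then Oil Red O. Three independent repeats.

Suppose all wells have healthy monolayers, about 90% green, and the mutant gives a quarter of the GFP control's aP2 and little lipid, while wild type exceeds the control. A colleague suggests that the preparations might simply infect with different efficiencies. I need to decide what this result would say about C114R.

Each virus carries GFP, so green cells report delivery directly. Unequal infection would matter if the preparations reached very different shares of cells, but all reach about 90%, with healthy monolayers. Poorer delivery of an inactive mutant would also just leave cells resembling the GFP control, and could not cut aP2 to a quarter of it.

The control differentiates using its endogenous PPARγ, and extra wild type enhances this. If all three repeats agree, the low aP2 and scant lipid mean that C114R fails to promote adipogenesis and also inhibits the cells' own programme despite 100 nM rosiglitazone. That is the behaviour of a dominant-negative receptor when expressed in these cells.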